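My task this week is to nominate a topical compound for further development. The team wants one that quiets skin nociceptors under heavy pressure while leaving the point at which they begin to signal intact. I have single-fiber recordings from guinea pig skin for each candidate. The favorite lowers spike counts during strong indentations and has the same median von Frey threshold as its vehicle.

The natural first move is to nominate the favorite on that matching median. But a sizable threshold rise can hide between neighboring filaments, so I could advance exactly what the team wants to avoid.

I will first request continuous, feedback-controlled force ramps at each fiber's most sensitive spot, keeping tip and speed constant, and compare force at the first evoked spike. A candidate qualifies only if its confidence interval against vehicle excludes an unacceptable shift. Since the case for ramps is indirect, I will have those fibers checked with filaments too.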